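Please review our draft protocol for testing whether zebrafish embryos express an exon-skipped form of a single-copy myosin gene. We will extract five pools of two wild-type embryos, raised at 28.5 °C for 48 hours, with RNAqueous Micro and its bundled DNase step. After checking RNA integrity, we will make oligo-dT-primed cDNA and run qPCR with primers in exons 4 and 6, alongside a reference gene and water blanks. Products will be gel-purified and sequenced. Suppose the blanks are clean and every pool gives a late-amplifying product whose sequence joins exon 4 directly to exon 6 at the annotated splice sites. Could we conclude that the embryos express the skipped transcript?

Let's begin in the lysate, where we have both RNA and genomic DNA. The bundled DNase may leave some DNA behind, and we have no minus-RT control, which would ordinarily make a late product suspect. But genomic template carries the introns and exon 5, so it cannot supply a direct join of exon 4 to exon 6. A processed pseudogene could, but it would have to derive from the skipped form, and our gene is single-copy. A minus-RT reaction therefore has little left to exclude.

Moving to cDNA, oligo-dT priming may underrepresent the 5′ end of a long myosin message. That could help explain late amplification, but it loses template without creating a junction. Reverse transcriptase can jump across folded RNA, and PCR can recombine incomplete strands, giving apparent deletions. Such events generally join short repeats wherever they happen to lie, and we would hardly expect them to land exactly on both annotated splice sites in all five pools. That precision is the signature of the spliceosome.

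In the qPCR, the shorter product can outcompete the full-length one, so band strength will not tell us the proportion skipped. Still, preferential amplification needs a template to start from. Primer dimers and products from other myosins are excluded by the sequence. Carried-over amplicon would have the right sequence, but contamination widespread enough to reach every pool should also appear in the water blanks, and nothing in the protocol supplies a cloned skipped template.

Could the RNA simply have come from the mother? By 48 hours, maternal messages have largely been cleared and embryonic muscle is transcribing strongly, so that is a remote explanation.

The risk of an artifact is small, and we can run the protocol as drafted. With those results, we could conclude that the embryos express the skipped transcript, although its abundance and function would remain open.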